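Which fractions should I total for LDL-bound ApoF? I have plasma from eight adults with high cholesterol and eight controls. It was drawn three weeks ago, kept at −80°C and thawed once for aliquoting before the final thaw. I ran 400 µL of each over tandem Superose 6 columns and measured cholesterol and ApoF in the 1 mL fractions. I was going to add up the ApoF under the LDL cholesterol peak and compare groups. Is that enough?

Yes, the LDL fractions are all you need for that total.

The answer would change for plasma that had spent many months or years in the freezer. ApoF slowly comes off LDL at −80°C and turns up at about 96 kDa, and that peak then has to be added back. Your samples are only three weeks old. The distribution holds for at least two months and tolerates several freeze-thaw cycles, so neither your storage nor your aliquoting calls for a correction.

Identify LDL from the cholesterol trace and end its ApoF peak at the valley before the 470 kDa HDL-associated complex, which is a separate pool. Multiply each LDL fraction's ApoF concentration by 1 mL, add the amounts and divide by 0.400 mL. That gives LDL-bound ApoF per milliliter of plasma, with one value per donor for your comparison.

People with high cholesterol often have more LDL particles. If you also want to know whether each particle carries more, measure apoB across the same complete peak and take the molar ratio of ApoF to apoB.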